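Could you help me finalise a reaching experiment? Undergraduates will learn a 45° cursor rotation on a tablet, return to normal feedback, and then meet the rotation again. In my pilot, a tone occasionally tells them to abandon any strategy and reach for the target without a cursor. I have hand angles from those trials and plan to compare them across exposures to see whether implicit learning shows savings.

Replace the tone trials. People may only partly abandon their strategy, and they aim much more early in relearning, so those trials can suggest savings even when implicit adaptation has shrunk.

Collect intended aim before every reach in both exposures, and subtract it from hand angle. Confirm with about ten no-feedback cycles aimed straight at the target after each exposure, following equal pauses.

Wash out fully, but remember that normal feedback itself weakens subsequent adaptation. Judge any decline against newcomers to the rotation who have had equally long normal-feedback practice.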